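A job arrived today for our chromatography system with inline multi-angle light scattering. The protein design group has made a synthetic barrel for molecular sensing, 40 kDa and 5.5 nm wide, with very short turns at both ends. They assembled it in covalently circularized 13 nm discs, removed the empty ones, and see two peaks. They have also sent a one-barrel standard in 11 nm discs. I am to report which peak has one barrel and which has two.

I could simply call the first peak the double and expect the scattering to agree. But what happens physically when another barrel goes in? The ring cannot grow, so lipid must be left out. The double might be the tighter particle and come off last. I should do the arithmetic before booking the instrument.

First comes the fit. Taking 2 nm off the disc diameter leaves 11 nm of bilayer, exactly the width of two barrels. I should expect a pair to pull the disc into a lipid-poor oval.

Next I need the lipid number, N = 2(A − nP)/a. The area inside the belt, A, is 95 nm². Each of the n barrels covers P = 24 nm², counting the hole, since lipid is excluded there too. With a = 0.6 nm² per lipid, I get roughly 237 for one and 157 for two, and an oval holds fewer still.

So I gain 40 kDa of protein and lose about 55 kDa of lipid, with nothing much sticking out. My tentative call is two barrels in the later peak. The total masses could be close enough that they settle nothing.

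The standard cannot settle it either. A double in the 13 nm belt might land right on a single in the 11 nm belt. I also want that standard imaged, because it may have contracted below its stated size, lost lipid or squeezed the barrel.

I will collect the peaks in separate tubes and request cryo-EM class averages to count the barrels. Meanwhile, I can run densitometry against barrel and scaffold standards and double their molar ratio to obtain n.

My report must say that I am extrapolating from a single known case with an inferred mechanism. Aggregates, spare room, a stretchable belt or a bulky fusion domain could all restore the familiar order, so the images get the last word.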